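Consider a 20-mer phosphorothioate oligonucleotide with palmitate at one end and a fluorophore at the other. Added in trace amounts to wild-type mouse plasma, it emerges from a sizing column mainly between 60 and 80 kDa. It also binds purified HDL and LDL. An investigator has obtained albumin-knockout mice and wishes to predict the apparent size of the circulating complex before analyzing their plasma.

Predicting a lipoprotein-sized complex may overestimate the answer severalfold. The oligonucleotide has protein partners of its own, and all of them belong in the competition.

Give each carrier a weight, w = C/Kd, where C is the molar concentration of binding sites. Its approximate share is w/(1 + Σw). Measure Kd with conjugated and unconjugated probe, including transferrin and histidine-rich glycoprotein (HRG).

As an illustration, take albumin at 400 µM with a Kd of 200 nM, HRG at 1 µM and 4 nM, HDL at 10 µM and 300 nM, and LDL at 0.1 µM and 4 nM. With one site each, the weights are about 2,000, 250, 33 and 25. Deleting albumin leaves HRG with roughly four-fifths of the probe. Because HRG is close to albumin in size, the predicted peak hardly moves. In practice, substitute measured knockout concentrations, as many remaining proteins roughly double.

This equilibrium estimate rests on limited evidence, and HRG's role is unproven. Verify the profile in whole plasma, then establish the carrier's identity by depletion and add-back.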